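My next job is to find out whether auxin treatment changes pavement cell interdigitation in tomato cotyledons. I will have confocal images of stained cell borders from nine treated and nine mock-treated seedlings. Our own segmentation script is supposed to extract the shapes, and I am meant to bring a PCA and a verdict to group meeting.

An overlap would be the awkward outcome. In Arabidopsis cotyledons, a mutant that is more lobed by hand measurement can blend with wild type in a PCA of PaCeQuant data, although strong lobe loss stands out.

Could tomato and our script behave similarly? My guess is that they could, enough to justify a quick check. Would lost or fragmented large cells be responsible? Possibly, though I can also imagine sampling and tracing differences, with PCA masking a slight shift.

I'll begin by laying the detected borders over the raw images and comparing a few hand-traced fields per treatment. I'll also test circularity (4π × area / perimeter²) and solidity (area / convex hull area) one at a time, since both generally fall as lobing increases.

If the outlines agree, I'll keep the script and judge from confidence intervals with seedlings as replicates. If they diverge, I'll hide the treatment labels, trace every in-focus cell touching a diagonal in each field, and repeat those tests before giving any verdict.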